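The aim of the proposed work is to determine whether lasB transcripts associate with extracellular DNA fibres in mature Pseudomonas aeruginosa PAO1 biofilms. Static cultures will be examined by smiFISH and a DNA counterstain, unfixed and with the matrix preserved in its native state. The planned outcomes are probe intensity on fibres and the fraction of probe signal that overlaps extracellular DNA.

Preserving the native matrix would decide the outcome in advance. Undigested fibres in these biofilms yield no lasB signal, although the same probes label them after limited DNase I treatment. The primary analysis will therefore use partly digested samples.

1. Cultures will grow statically for three to five days, since younger fibres lack lasB signal even when digested. They will be neither fixed nor permeabilised.
2. Before hybridisation, samples will spend 30 minutes at 37°C in bovine pancreatic DNase I and then be rinsed. Within the useful range of 0.05–0.1 mg/mL, we will use 0.1 mg/mL throughout. This boosts intensity approximately fivefold in five-day biofilms while leaving fibres visible, if sometimes fainter and less continuous.
3. Equilibration will take 15 minutes at 22°C in newly prepared 40% formamide in 1× SSC. Primary probes, annealed beforehand to fluorescent FLAP oligonucleotides, will be applied overnight at 37°C.
4. Each replicate will include an undigested antisense reference and a digested sense-strand control. The latter is needed because digestion, while thought to make concealed mRNA accessible, might also open DNA to the probes. Neither scrambled probes nor FLAP alone would detect binding to the gene itself.
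5. Washed samples will receive 2 µM TOTO-1 for 15 minutes. All conditions will be imaged under identical settings, with contrast chosen for fibres instead of dead cells.
6. Fibre masks will be drawn from the DNA channel. After background subtraction, we will calculate mean probe intensity within the masks, and divide the summed probe signal inside them by the total in the field. Overlap of up to about one half is expected.

Undigested references will supply all descriptions of native fibre structure. We will report fibre-associated lasB mRNA where antisense labelling of digested fibres clearly exceeds that of the matched sense control.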